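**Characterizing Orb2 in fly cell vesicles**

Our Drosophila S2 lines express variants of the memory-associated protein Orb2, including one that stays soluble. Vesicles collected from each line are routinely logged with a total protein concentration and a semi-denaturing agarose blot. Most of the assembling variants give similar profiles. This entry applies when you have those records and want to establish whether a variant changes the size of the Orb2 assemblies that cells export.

Every logged profile was obtained after exposure to SDS. Fragile assemblies are therefore gone, and agarose separates the surviving small oligomers poorly. Similar profiles can conceal quite different cargo.

1. Suspend intact vesicles in PBS, because Tris consumes cross-linker. Equalize Orb2, whose share of total protein may vary severalfold.
2. Process vesicles and lysate from the soluble line alongside them. Those vesicles may smear even when the lysate stays monomeric, so smearing alone cannot establish aggregation.
3. Before adding detergent, incubate with fresh glutaraldehyde at 0.005% for 15 minutes at 37°C to tie neighboring subunits together. Reserve untreated aliquots to check loading.
4. Stop the reaction with 1 µL of 1 M Tris-HCl, pH 8, per 15 µL.
5. Run 4–12% SDS-PAGE and immunoblot the entire gel, since large multimers stay near the wells.
6. Compare monomer, oligomer, and larger fractions between variants. Treat sizes as relative, because incomplete linking understates them.

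These conditions come from limited work on another protein. Titrate until oligomers appear while the soluble lysate remains monomeric.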